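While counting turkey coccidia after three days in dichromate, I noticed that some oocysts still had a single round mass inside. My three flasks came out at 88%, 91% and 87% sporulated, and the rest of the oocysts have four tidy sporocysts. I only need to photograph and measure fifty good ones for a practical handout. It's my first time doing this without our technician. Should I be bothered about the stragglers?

No, 87 to 91% after three days is a good, consistent result. The ones with a single round mass are simply unsporulated, and nearly every batch has some, so go ahead with your fifty.

- Wash an aliquot in water, wearing gloves and eye protection, and collect the dichromate washings as hazardous waste.
- Measure length and width at 400× or 1,000×, with the scale calibrated for that objective.
- Take intact, sporulated oocysts lying side-on as you meet them, so you don't favour big ones.
- Use enough liquid that the coverslip doesn't squash them.

The remainder will keep for months in dichromate at 4°C. Photograph a straggler beside a sporulated oocyst too, with a scale bar, as it makes a useful comparison for students.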